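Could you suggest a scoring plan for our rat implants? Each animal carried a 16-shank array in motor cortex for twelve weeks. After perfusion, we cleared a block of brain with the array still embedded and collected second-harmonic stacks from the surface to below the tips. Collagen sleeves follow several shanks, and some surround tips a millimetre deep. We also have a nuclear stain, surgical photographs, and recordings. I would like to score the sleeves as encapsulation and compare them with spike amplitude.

Go ahead and score them that way. Tip collagen becomes ambiguous when an array has been pulled out, because native pia can come with it and end up over the tips. That calls for matching its vessels to a pre-insertion photograph and checking recordings for evidence of penetration. Your arrays were imaged inside the brain, so no withdrawal could have moved the pia, and you can see the tips in cortex directly.

Mark the cortical surface in each stack and record the depth of every tip. Set one collagen threshold using cortex at a similar depth away from the implant. Leave the surface meninges and ordinary vessel walls out of the measurement. For each shank, measure sleeve thickness at fixed depth intervals, note whether the sleeve covers the recording site, and describe its cellularity from the nuclear channel.

Then compare thickness at the tip with spike amplitude in the final sessions, accounting for depth and grouping electrodes by animal. You do not need a vessel overlay for this analysis.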